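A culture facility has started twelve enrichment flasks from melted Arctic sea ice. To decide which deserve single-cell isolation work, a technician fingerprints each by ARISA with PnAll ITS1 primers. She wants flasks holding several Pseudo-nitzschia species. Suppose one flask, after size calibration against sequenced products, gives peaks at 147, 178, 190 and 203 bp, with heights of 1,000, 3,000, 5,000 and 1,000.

**1. How many Pseudo-nitzschia species can she claim?**

She can claim two, P. obtusa at 147 bp and P. arctica at 178 bp. Answering four assumes that the primers amplify only this genus, but they also perfectly match Fragilariopsis oceanica, which gives 190 bp. The 203 bp peak has no confirmed identity and could come from another cold-water genus. It raises only the upper estimate, to three.

**2. What proportions should she record?**

The confirmed targets sum to 4,000, making P. obtusa 25% and P. arctica 75%. Dividing by all 10,000 units would give a misleading 10% and 30%. She should separately record F. oceanica as 50% of total signal and the unknown as 10%. All these figures describe amplified ITS1 copies, so cell proportions may differ.

**3. Is the unknown worth sequencing?**

Adding it to the denominator gives 20% and 60%, so P. arctica leads either way. However, if a third species would decide whether she keeps this flask, she should sequence that product before choosing.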